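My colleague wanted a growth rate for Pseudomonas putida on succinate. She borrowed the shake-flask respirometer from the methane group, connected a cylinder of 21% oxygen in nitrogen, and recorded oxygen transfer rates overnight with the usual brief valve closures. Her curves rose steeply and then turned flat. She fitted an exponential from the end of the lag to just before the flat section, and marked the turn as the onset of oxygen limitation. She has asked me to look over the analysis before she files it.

Her analysis can stand. The plateau would be a misleading marker if the feed held only a few percent oxygen. Respiration then removes an appreciable share of the headspace oxygen, which probably helps to bend the curve hours before it flattens. Her cylinder, however, supplied 21%, the same as air. Brief closures barely dent that supply, so the saturation concentration stays almost constant and a sharp corner is expected. She has no long shoulder to exclude, and should report the growth rate and the onset time as she found them.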